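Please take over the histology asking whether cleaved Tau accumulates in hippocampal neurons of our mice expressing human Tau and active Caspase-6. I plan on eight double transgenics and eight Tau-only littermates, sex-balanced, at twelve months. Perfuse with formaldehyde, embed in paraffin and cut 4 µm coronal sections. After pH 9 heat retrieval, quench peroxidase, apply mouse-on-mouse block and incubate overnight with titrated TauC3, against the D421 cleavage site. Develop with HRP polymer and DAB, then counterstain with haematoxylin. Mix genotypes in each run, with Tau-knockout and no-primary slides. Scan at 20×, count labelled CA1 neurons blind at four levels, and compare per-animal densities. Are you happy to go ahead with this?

My first question is whether thin sections sample enough neurons. A 4 µm coronal section should contain roughly a few hundred CA1 pyramidal profiles, so four levels give around a thousand or more per mouse. If 2% were labelled, I would count about twenty per animal, enough to distinguish from a near-zero baseline. Labelling of one cell in a thousand could be missed, but that limits a negative result without undermining a search for appreciable accumulation.

Next I weigh the target against competing signal. Cleaved Tau may be a small fraction of total Tau, but TauC3 recognises the new terminus at D421, so the intact protein should compete very little. Overnight incubation gives ample time to penetrate 4 µm, and the polymer amplifies the signal. Endogenous mouse IgG could bind the detection reagent, especially if the double transgenics have leaky vessels. However, perfusion removes most of it, the block addresses the remainder, and no-primary slides would expose what persists. Knockout tissue covers binding to unrelated proteins.

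DAB saturates, which would worry me if you were comparing intensities, but it matters much less when counting positive cells with a titrated antibody and mixed runs. Cell bodies are roughly three to four times wider than the section, so swelling or shrinkage could shift profile counts, though probably too little to mimic substantial accumulation. Marked neuronal loss could lower the density, but should be evident in the counterstain.

I also wonder whether this is the right cleavage site, since Caspase-6 cuts Tau elsewhere and other caspases cut at D421. Caspase-6 can generate this end too, and the Tau-only littermates supply the background level. Your question about accumulation does not require the cleavage to be direct.

I am fairly confident that none of these risks warrants a change, and I am happy to go ahead as planned.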